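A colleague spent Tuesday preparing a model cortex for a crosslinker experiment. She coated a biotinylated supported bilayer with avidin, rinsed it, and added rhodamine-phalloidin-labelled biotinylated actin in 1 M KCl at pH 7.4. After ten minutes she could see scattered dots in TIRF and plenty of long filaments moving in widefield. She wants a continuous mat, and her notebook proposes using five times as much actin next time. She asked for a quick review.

Change the buffer before increasing the actin. The widefield view shows that filaments are plentiful, and the dots may be filaments caught at single points. A more concentrated addition would invite tangled clumps.

The likely obstacle is the 1 M KCl. Although it seems a sensible way to discourage unwanted adhesion, it also weakens the attraction between cationic avidin and anionic actin that delivers biotin to its binding site. High affinity cannot help a filament that never makes contact.

She should repeat the loading at 50 mM KCl, using ten-minute rounds of 10–100 nM actin until the mat stops thickening, and rinse at that same salt concentration. Attached filaments should appear as still lines within minutes. Should the experiment demand high salt, neutravidin is the better linker.

Specificity needs its own chamber, loaded with unbiotinylated filaments. Substantial retention there would also be a reason to use neutravidin. Because the salt guidance is mainly qualitative, she should run her old and new buffers side by side, then verify retention in the crosslinker buffer.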